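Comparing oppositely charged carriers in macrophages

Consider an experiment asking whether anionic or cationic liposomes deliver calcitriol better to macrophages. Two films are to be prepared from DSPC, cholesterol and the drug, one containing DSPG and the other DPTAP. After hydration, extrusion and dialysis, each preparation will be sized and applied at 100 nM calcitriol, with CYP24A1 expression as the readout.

Replace DSPC with DOPC in both films. This raises calcitriol retention from about 2% to about 60% with either charged lipid, while size and zeta potential change little. Sizing cannot expose poor loading, and a DSPC preparation diluted to a nominal 100 nM would supply only around 2 nM.

Next, determine the calcitriol concentration of every dialysed batch, for which reversed-phase chromatography at 252 nm is suitable. A delivery comparison requires equal drug doses, so dilute each DOPC stock to 100 nM from its own assay result.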